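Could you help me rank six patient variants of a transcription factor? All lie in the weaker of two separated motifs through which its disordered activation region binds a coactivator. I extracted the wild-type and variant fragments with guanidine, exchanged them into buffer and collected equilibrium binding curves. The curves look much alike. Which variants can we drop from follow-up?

Curves like yours arise when the strong motif supplies most of the binding. Guanidine may have erased local structure that positions the weak motif, even after buffer exchange, so harmful variants could resemble wild type.

Drop none yet. Remake every fragment, plus a weak-motif deletion, by cold lysis without denaturants. Rank the variants by how well they displace a labeled probe from the weak motif's pocket, first confirming that wild type outcompetes the deletion. Few data show how common this damage is, so include your old wild-type batch to check.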